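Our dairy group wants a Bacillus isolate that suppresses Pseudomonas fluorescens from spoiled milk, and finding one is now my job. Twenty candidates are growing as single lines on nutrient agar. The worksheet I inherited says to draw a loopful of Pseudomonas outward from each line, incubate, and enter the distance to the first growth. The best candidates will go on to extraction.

Distance to first growth works if inhibition always weakens with distance. With some Streptomyces, though, an indicator grows next to the producer and fails farther away. I don't know whether my Bacillus isolates do this, but the worksheet would score it as zero, and checking is cheap.

The loop has to go, since it runs out of cells and could mimic a distant effect. I'll swab a 0.5 McFarland suspension evenly in long streaks with both ends marked, and treat several Bacillus-free plates from the same batch identically. Those must grow uniformly.

The important change is to read all the way to the far mark. Wherever growth is absent, or thinner than control variation allows, I'll note the start and end distances from the Bacillus edge and subtract, summing bare and thin lengths separately. Candidates with distant inhibition get a fresh test with the stroke reversed, where a real effect should stay at a similar distance.

If I find only single clearings beside the producer followed by normal growth, the worksheet's measurement will do.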